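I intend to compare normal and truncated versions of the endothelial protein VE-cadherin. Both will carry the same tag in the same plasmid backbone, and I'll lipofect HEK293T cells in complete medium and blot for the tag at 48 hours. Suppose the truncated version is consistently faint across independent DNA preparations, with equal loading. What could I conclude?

Many would ask whether truncation removes the antibody's binding site, but you are detecting a shared tag.

The subtler issue is that you introduce something foreign and then treat the cells' output as normal. A preparative treatment can change what it was meant to reveal: heavy doses of drugs used to hold ribosomes in place can weaken the signal from a partner protein, probably through a stress response.

Primary endothelial cells often give faint bands after lipofection, probably because they detect the DNA and suppress its expression. Temporarily blocking TBK1/IKKε with MRT67307 helps there. But that explanation needs a host that resists plasmid expression. Only your protein is endothelial, and HEK293T cells are well known to express lipofected plasmids abundantly.

Transfect as usual, without inhibitor, and read the blot at face value. You could conclude that the truncated construct yields less protein in these cells, though not whether synthesis or turnover is responsible.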